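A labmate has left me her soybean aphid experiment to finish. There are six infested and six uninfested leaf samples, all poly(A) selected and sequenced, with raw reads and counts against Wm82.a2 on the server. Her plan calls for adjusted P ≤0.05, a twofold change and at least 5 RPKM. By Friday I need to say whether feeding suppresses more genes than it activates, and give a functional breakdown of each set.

Dozens of the entries that Wm82.a2 calls genes are pieces of ribosomal DNA, and they collect whatever rRNA survives poly(A) selection. If that residue differs between infested and clean leaves, they will all move one way. Her cutoffs won't stop them, since the signal can be abundant, large and consistent. Splitting multimapping reads fractionally would leave the difference too. With perhaps a quarter to a third of one set at stake, both of Friday's answers depend on counting them apart.

My first and most important task is to identify them by sequence, as their protein annotations could mislead me. I'll align the transcripts to nuclear, plastid and mitochondrial rRNAs, begin with roughly 90% identity over 100 bases, and read the marginal alignments myself. Genes for ribosomal proteins are legitimate mRNA producers and get a separate category.

Second, I need f = rRNA-matching reads / total reads for every library, counting each read once. Graphing it against infestation and extraction batch will expose any imbalance. On an mRNA-normalized scale, I expect the flagged entries to move by about the ratio of f/(1−f) between groups.

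Third, I'll exclude them before normalizing and testing, with each locus represented once. I'll compute RPKM as 10^9 × count / (length in bases × mapped non-rRNA reads) and require a mean of 5 in whichever group is higher.

Fourth, I'll tabulate activated and suppressed genes with the flagged entries included and excluded. Functional percentages will come from the cleaned sets.

Finally, I'll see whether any remaining hit rises and falls with f inside a group, which could indicate an unflagged copy or a library effect.

This is a reasoned precaution with little evidence behind it, so my own table will have to show the size and direction. If rRNA does differ, I can't attribute that to aphids without an independent measurement on unselected RNA.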